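Anything shielded from a treatment can pass for something indifferent to it. Spray a sterile, hormone-deficient plant with the active form of its missing hormone, jasmonate, and it may still set almost no seed. The compound is perfectly good, but possibly never reaches the anthers inside the closed buds.

Or try staining nematode larvae with antibodies. You must partly digest the cuticle first, and some strains, nobody knows why, take much longer. Stop early and they may look blank. Neither negative means much until delivery is shown.

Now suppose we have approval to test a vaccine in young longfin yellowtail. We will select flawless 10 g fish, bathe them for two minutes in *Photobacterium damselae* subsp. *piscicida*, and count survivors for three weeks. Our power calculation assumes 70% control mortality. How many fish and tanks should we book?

That calculation takes passage through an outer covering for granted, and without passage the response dwindles. Skin may be our closed bud, leaving the controls healthy and the trial underpowered.

In their relative, the yellowtail kingfish, brief baths kill few intact fish, and inconsistently, even at 10⁷ CFU/mL. Entry is probably the limit, since a 1–2 mm tail cut under anesthesia makes deaths track dose. So don't count on a stronger bath. Book an approved pilot three weeks ahead, comparing cut and intact fish at 10⁴–10⁷ CFU/mL, and size the trial from a treatment giving 60–80% mortality. Uninjured kingfish seldom catch this from neighbours, so plan on mixing marked groups in every tank, provided that sterile-bath tankmates in your pilot stay well.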